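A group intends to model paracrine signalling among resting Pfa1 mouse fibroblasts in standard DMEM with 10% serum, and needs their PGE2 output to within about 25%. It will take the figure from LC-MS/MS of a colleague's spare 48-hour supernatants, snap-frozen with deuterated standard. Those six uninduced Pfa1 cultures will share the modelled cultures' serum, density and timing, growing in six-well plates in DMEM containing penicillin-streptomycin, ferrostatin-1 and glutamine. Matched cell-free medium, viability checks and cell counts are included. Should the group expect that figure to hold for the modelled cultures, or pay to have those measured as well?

Suppose the spare supernatants give a low, tightly replicated PGE2 figure, just what you would expect of resting fibroblasts. What else could produce it? Losses during storage or extraction could, but snap-freezing with deuterated standard covers those. Sparse or unhealthy cultures would show up in the counts and viability checks. Something in the medium that suppressed synthesis equally in all six wells, however, would pass every control, and your colleague's medium contains ferrostatin-1, which standard DMEM does not.

It is easy to regard that additive as idle here. Uninduced Pfa1 cells still have GPX4, so there is little ferroptosis to prevent. But ferrostatin-1 works by trapping lipid radicals, which can reduce lipid hydroperoxide formation in healthy cells too. Cyclooxygenase needs a trace of hydroperoxide to become active, and in resting cells that supply may be limiting. Nonenzymatic oxidation of arachidonate, which yields PGE2 and its isomers, could also fall. The cultures could therefore look entirely normal while releasing appreciably less PGE2 than yours.

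Now suppose the figure comes back high. PGE2 carried in with the serum would be exposed by the cell-free medium, and any stimulation from serum or crowding would apply to your cultures too, since those conditions are matched. Yet a high value would not clear the ferrostatin, because output without it might be higher still. Nor could you read an undetectable value as evidence that your cells make none. Glutamine and the antibiotics are routine ingredients and offer no comparably direct route to prostaglandin synthesis.

Intact GPX4 may already keep peroxides so low that ferrostatin changes little, so this is a risk of bias whose size I cannot tell you. But six wells that all contain the compound cannot tell you either, and a 25% tolerance leaves little room for an additive acting on the chemistry that switches the enzyme on.

Pay to have the modelled cultures measured in their own ferrostatin-free medium, using the same assay and controls, and put that figure in the model.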